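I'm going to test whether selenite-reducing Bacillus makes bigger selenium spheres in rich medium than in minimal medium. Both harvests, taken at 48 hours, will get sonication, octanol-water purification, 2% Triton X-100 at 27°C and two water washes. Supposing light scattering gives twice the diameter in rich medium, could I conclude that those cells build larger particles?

You would be inferring original size after a step that acts on the surface. Disturbing a protective coat, even without removing much, can let particles stick together, and a cluster registers as one large object. If your media yield caps that respond differently to detergent, you could credit the cells with growth that happened during cleanup.

Triton can aggregate these spheres more than boiling 10% SDS does, while stripping less of their lipid-rich cap. SDS is no guarantee either, as its effects on diameter conflict for reasons still unknown. Experience differs among labs, so check both harvests.

Withhold Triton from part of three batches per medium. Compare cap lipid, protein and carbohydrate, and assess aggregation independently by light scattering and several electron microscope fields. Claim larger particles only if individual spheres are larger in the detergent-free portions.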